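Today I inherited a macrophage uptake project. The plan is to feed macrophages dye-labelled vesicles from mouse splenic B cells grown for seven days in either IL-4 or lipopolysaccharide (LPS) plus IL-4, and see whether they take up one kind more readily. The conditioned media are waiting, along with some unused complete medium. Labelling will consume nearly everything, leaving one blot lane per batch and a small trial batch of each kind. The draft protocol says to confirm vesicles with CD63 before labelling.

First I must replace CD63 with CD9, because I need a marker that appears under both stimuli. After a week in IL-4 alone, these cells release vesicles that blot reliably for CD9 but not for CD63 or CD81. LPS makes CD81 strong, and LPS plus IL-4 makes CD63 strong too. Following the draft, I could pass the activated batches and throw away every IL-4 batch they were meant to be compared with.

Next comes the isolation. I'll spin the media at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, then pellet the vesicles at 118,000 × g for 70 minutes. The unused medium gets identical treatment, since its serum could give me a CD9 band with no help from B cells.

I'll test the antibody on both trial batches before touching the others. The marker pattern is thinly documented and qualitative, and it comes from mice with a CD63 reporter that may exaggerate CD63 after activation, so I want to see CD9 work in our hands. If I can't spare 10 µg per lane, this is when I find my minimum load.

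For the real blot, I'll use about 10 µg in non-reducing SDS buffer, alongside the medium control and B-cell lysate, and confirm loading with Ponceau. Cutting near 50 kDa lets me probe the lower strip for mouse CD9 at 22–27 kDa and the upper strip for calnexin at about 90 kDa, which flags debris.

I'll label a batch if its CD9 clearly beats the medium control and calnexin shows in the lysate but not in the vesicles. A blank CD9 lane sends me to a known positive sample before I discard anything. If we later change the stimulus, culture length or age of the mice, I'll pilot all three tetraspanins before choosing again.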